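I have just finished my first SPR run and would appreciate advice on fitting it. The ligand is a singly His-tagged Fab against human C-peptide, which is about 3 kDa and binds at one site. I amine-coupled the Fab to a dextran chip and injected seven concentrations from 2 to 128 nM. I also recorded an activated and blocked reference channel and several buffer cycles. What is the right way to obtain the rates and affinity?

Most people would start with double referencing and a global 1:1 fit, and that is right for your experiment. The exception worth remembering involves a Fab held on an anti-His surface by its lone tag. There, antigen binding can apparently release Fab, which blanks cannot correct and which can overwhelm a small peptide's signal. Your Fab is covalently coupled, so its tag plays no part in holding it down. You have no need to shorten the association phases or let dissociation settle below zero.

Check that C-peptide does not bind the reference, subtract that channel, and then subtract the buffer cycles. Fit all seven complete curves to dR/dt = ka × C × (Rmax − R) − kd × R, sharing ka, kd and Rmax, with C in molar units and set to zero after injection. Then calculate KD = kd/ka.

Look for patternless residuals and an Rmax that is plausible for the amount coupled. When you report the constants, say that they were measured on an amine-coupled Fab.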